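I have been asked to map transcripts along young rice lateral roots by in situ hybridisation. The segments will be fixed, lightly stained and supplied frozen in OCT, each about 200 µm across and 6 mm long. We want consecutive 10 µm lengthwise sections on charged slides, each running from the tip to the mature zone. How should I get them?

The proportions come first: this object is thirty times longer than it is deep, and I need all of it in one plane. Anything so slender can settle askew or curved in a liquid, and once that liquid hardens, the outside says little about the position within. Even a tiny angle adds up along the length.

A level root offers about 20 sections. At 1°, the ends differ in depth by about 105 µm, leaving nine or so complete ones, and at 2° there are none. I could end up comparing the tip's centre with the mature zone's surface and calling the difference developmental.

So I won't assume that the roots froze parallel to the mold floor. I'll make the cutting plane first and put each root on it. That means facing a bed of plain OCT on the chuck, locking the head and marking the chuck's rotation. I'll recover the root cold, clear the old OCT from beneath it, lay it in full contact and freeze it under a little chilled OCT. After retracting, reseating at the mark and equilibrating, I'll collect from the first trace.

I don't know how roots tolerate this handling. Spares should show both ends arriving nearly together, with morphology and control-probe signal matching conventionally embedded ones.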